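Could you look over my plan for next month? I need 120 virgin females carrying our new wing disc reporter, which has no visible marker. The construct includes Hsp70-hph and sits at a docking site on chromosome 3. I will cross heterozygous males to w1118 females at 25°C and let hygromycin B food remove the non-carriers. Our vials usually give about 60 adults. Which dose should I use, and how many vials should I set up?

Plan on heat shocking those vials. Basal Hsp70 expression can support G418 selection yet leave hph carriers unprotected, so your dose could kill the flies you want. Lowering it invites escapers.

Set up three pairs per vial. After 24 hours, submerge the vials three-quarters in a 37°C bath for 30 minutes, then return them to 25°C. Repeat on days 3, 5 and 7, remove the parents, and count adults through day 21.

Pilot this first, because the hygromycin evidence comes from one cassette at one site. Run your cross and plain w1118 across a dose series including vehicle, with and without heat, using four vials per condition. Divide each drug yield by the vehicle yield under the same heat treatment. Take the lowest dose that kills all w1118 while your cross stays near 50%, and confirm by PCR that survivors are carriers.

Carrier females per vial equal heated vehicle yield × ¼ × the fraction of carriers surviving. If the pilot gave 48 adults and full carrier survival, you would need ten vials, plus spares for missed virgins and infertile crosses.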